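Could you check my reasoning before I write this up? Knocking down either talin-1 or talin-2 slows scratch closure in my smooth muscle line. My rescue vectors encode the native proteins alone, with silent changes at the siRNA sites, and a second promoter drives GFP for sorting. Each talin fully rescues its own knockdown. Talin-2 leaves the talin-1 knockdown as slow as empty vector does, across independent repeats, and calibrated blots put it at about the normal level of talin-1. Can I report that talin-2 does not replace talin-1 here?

Yes, you can. A failed swap needs retesting when the replacement is a fusion, because a tag can leave enough activity for a protein's own role but too little for its paralog's. Your vectors make native talins, and the GFP is a separate protein, so that concern does not arise.

The usual controls are also in place. Talin-2 is functional, it is adequately expressed in the cells where it fails, and adding back talin-1 shows that the defect is reversible. Go ahead with the ordinary analysis.

1. Plot closure rates for every condition, treating independent experiments as the replicates.
2. Compare each rescue with both the empty-vector knockdown and control cells, giving differences with confidence intervals.
3. Show the blots beside the migration data.
4. Write: "At the expression level tested, talin-2 did not substitute for talin-1 in scratch closure, supporting a talin-1-specific function in these cells."

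Keep the claim to that scope. Whether talin-1 can replace talin-2, and whether they are interchangeable for adhesion, are separate questions. This conclusion needs no new constructs.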